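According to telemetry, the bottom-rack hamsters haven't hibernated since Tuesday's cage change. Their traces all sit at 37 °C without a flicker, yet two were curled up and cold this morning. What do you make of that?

I'd suspect the telemetry, and those two are probably torpid. A live hamster's temperature wanders by a degree or so each day, so several perfectly flat traces are almost certainly not real readings.

First, check the cold pair without handling them. Torpid hamsters are tightly curled and breathe occasionally, so watch for several minutes and touch lightly if unsure. If one is limp, stretched out or unresponsive, call the vet. Then work through these in order:

1. The bottom receivers probably lost power or connection during the cage change, and the software is repeating the last value. Reseat the cables, check any shared hub, and restart acquisition after saving the data.
2. The cages may be out of range or on the wrong receivers, which can also leave a held value. Match animal IDs to positions and reseat the cages.
3. The channels may have been reconfigured, or the export may be filling gaps. Compare the raw signal with Tuesday's settings.

The quickest test is to put a spare transmitter on a bottom receiver and warm it in your hand, with that channel set to read it. If nothing changes, swap in a working receiver and cable.

Treat that rack's data since Tuesday as missing, unless the implants also log internally. Until it's fixed, sprinkle sawdust on their backs and check daily whether it has moved.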